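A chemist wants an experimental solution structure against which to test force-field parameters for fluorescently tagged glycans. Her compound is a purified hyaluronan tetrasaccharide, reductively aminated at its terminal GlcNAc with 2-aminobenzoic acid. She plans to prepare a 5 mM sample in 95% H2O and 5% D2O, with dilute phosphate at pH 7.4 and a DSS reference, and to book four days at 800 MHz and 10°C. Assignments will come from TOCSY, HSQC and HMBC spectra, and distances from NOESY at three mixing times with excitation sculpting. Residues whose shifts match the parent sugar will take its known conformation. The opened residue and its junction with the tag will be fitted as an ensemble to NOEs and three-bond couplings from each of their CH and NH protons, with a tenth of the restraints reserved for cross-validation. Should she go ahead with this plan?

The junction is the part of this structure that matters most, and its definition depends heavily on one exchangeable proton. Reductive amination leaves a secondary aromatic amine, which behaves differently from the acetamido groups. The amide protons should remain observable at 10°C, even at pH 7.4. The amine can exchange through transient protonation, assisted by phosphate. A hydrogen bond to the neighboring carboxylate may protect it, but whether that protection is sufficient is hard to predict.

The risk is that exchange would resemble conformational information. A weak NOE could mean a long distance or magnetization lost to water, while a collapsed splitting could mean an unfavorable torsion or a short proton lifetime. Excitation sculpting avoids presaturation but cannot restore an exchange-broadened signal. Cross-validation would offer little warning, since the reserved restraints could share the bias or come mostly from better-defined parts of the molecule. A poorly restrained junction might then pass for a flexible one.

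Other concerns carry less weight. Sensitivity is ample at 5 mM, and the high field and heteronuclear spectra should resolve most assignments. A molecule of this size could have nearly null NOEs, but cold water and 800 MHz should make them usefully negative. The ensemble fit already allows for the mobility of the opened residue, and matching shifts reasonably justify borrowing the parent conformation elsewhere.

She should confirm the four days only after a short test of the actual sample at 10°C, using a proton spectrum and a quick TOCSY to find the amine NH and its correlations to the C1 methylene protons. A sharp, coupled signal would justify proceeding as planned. A broad or missing signal, though, would show only that these conditions are unsuitable. Does anything in her purpose require pH 7.4? A force-field test needs the same charge state and conformation, and her carboxylates are already ionized. She is therefore free to try more base, which should suppress exchange through protonation, until the linker amide begins to fail.

Chemistry gives the direction but not the distance. It took experiment to place the joint optimum for this derivative a little above pH 9, with the amide still usable. That knowledge has a slim basis and may not transfer exactly to her buffer.

Her preliminary test should thus follow both NH signals in quick spectra at 10°C from pH 6 up to about 10, including several points between 9 and 9.5. She should collect the NOESY wherever the weaker signal peaks, and confirm that carbon and CH proton shifts match those of a near-neutral sample before treating the ensemble as valid across that range.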